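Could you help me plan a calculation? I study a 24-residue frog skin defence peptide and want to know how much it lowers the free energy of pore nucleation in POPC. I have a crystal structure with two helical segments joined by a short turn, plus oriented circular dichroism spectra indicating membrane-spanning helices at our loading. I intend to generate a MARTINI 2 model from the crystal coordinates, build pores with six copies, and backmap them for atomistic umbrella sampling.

First, assign all 24 residues as helical, as your spectra support. Copying the turn removes helical dihedral restraints, letting peptides enter the pore as U shapes. These can need microseconds to straighten, so they survive backmapping and can add tens of kJ/mol to an apparently converged profile. The atomistic peptide remains free to bend.

1. Define ξ as the smoothed fraction of transmembrane cylinder slices containing water or phosphates, with flat, bare POPC near 0.2.
2. Adsorb the peptides on one leaflet, pull to 0.7 over 50 ns at 30,000 kJ/mol, and hold for 5 µs.
3. Once peptides line the defect, advance to 1 in steps of 0.1, holding each for 500 ns.
4. Equilibrate each extracted window for 500 ns, backmap, and sample for 50 ns. Discard 10 ns before weighted histogram analysis.
5. Complete three independent preparations and a bare control.

Support for this choice is narrow and other labs report mixed results, so count spanning and U-shaped peptides before and after backmapping. If affordable, report a hinged preparation separately.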